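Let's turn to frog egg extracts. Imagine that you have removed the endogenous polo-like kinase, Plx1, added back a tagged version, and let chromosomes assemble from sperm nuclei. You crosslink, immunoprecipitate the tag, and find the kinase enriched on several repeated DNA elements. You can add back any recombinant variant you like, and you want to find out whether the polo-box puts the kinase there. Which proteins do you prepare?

Chromatin signal can survive a mutation that ruins phosphopeptide binding in a tube. Take away yeast Cdc5's phosphate pincer, and roughly 50–70% stays at cohesin sites. You must alter the peptide-binding cleft to lose nearly all of it.

So prepare wild type, a pincer mutant, and a cleft mutant matching Cdc5 W517F/V518A/L530A. Check folding, add equal amounts, subtract untagged background, and divide each mutant's signal by wild type's. Frogs may differ from yeast, which is why you compare both. Never call docking dispensable on the pincer mutant's evidence alone.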